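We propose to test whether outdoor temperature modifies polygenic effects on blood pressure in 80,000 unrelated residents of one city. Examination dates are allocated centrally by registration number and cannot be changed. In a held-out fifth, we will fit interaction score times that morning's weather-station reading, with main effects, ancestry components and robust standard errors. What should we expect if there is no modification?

Pressure may scatter more on cold mornings, but your robust errors allow for that. I also examined the use of a measured exposure inside the product. Such a term can mislead when the outcome feeds into the exposure to a degree set by genotype, because the product then contains the very thing it predicts. With a heritable exposure such as exercise, a reversed interaction could raise the coefficient.

That requires a route from a participant's blood pressure to the exposure value. Nobody's pressure changes the weather, and your participants cannot choose their morning, so there is none.

Without modification, expect a coefficient of zero within sampling error. Keep the station reading in the product, retain the main effects, and test the coefficient with robust errors as proposed.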